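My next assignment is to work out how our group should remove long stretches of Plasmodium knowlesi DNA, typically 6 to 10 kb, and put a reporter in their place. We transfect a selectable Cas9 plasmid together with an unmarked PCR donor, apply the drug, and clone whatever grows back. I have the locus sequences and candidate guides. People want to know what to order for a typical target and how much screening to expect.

I need to consider distance and arm length as a pair. Next to a cut, going from 400 to 800 bp of homology buys very little. With each arm 5 kb away, the same change can raise the edited share about fourfold, to around half. Defaulting to two guides or hundreds of clones would overlook that cheap improvement. The parasite probably tolerates distance because, without canonical end joining, cells that fail to repair from the donor mostly disappear.

So the order should be for one good internal guide, no more than 5 kb from either arm, and primers for arms of 800 bp or longer. Donors above roughly 6 kb should be built as plasmids, since PCR assembly yields drop.

Once a culture has recovered, we should measure its reporter-positive fraction, p, and genotype at least ln(0.05)/ln(1 − p) clones for 95% odds of a hit. A bulk junction band cannot supply p.

I will flag that the evidence is narrow, that greater distances are untested, and that slow-growing mutants may need earlier cloning.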